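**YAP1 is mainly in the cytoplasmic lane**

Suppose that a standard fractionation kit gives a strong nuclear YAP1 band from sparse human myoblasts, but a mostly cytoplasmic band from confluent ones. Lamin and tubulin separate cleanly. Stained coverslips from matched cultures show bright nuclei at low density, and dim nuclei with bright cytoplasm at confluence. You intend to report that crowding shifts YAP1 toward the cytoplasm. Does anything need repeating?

Nothing needs repeating. Suspect an extraction artifact when YAP1 looks nuclear under the microscope yet blots as soluble, in which case DSP crosslinking is the first thing to try. Crosslinking is also needed before RIPA washes, which deplete YAP1 from human muscle chromatin pellets.

Neither applies here. Ordinary fractionation gives different results in different labs and so needs an imaging check, but your coverslips supply it and agree at both densities. Keep the kit protocol, quantify the two fractions, and report the shift with the images beside the blot.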